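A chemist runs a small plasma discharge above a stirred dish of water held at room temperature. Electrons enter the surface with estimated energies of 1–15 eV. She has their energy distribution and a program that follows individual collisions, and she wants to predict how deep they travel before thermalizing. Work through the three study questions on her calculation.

1. Most people would first try amorphous-ice elastic values with isotropic deflection. What goes wrong?

Directions randomize too slowly, inflating depths, especially below 20 eV. Multiplying the values cannot fit all energies.

2. What should she use?

She needs liquid-derived elastic mean free paths, with each deflection drawn from the angular distribution belonging to them.

3. How can she tell whether it worked?

Laboratories do not all agree, so she should test bulk-water runs herself against both photoinjection distances (under 2.5 eV) and radiolysis separations (roughly 7–8 nm root-mean-square at 8–14 eV).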